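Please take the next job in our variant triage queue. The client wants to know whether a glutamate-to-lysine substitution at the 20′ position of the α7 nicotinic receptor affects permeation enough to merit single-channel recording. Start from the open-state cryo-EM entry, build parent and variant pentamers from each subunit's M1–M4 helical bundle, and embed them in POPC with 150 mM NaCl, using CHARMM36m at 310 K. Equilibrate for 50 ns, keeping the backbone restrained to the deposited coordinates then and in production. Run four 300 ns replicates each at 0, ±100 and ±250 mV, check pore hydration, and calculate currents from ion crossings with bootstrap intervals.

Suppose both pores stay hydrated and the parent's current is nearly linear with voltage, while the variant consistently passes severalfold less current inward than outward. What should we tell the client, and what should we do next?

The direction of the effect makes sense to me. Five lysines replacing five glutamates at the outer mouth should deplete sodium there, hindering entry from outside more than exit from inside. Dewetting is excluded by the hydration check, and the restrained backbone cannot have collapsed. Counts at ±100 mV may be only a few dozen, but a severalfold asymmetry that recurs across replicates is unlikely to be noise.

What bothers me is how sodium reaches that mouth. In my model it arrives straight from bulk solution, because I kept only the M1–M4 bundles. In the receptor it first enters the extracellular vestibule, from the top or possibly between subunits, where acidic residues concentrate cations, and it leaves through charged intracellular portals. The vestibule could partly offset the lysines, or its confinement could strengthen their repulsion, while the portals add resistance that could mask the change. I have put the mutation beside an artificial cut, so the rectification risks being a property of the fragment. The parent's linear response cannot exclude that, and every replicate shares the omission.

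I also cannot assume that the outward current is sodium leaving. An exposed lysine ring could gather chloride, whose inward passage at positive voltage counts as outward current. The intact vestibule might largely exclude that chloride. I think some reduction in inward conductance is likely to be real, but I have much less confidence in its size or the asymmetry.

Does that uncertainty change the decision the client has to make? They need to know whether the variant is worth recording, and a probable loss of inward conductance is enough for that. With only M1–M4 present, there is no restrained vestibule whose narrow entrances could starve the pore. The parent shares the cut and the restraints yet conducts almost linearly, so the difference within the model belongs to the lysines. Restoring the other domains might alter its size, but even a smaller simulated effect would not persuade me to leave a ten-unit charge change at the pore mouth untested.

I would tell the client that the substitution probably reduces inward permeation and merits single-channel recording of parent and variant at both polarities. The report would describe the conductances and the severalfold ratio as approximate values for an isolated, restrained pore, and list sodium and chloride crossings separately from the existing trajectories. No further simulation is needed before they record.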